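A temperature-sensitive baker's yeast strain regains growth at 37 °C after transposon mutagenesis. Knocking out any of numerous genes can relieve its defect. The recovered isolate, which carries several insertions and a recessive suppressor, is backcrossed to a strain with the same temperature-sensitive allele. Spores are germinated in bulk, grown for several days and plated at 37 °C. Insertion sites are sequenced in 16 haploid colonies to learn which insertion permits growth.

The filter follows from the two ways a colony can reach the sequencer. Its founder either inherited the original suppressor or acquired another. The warm plate admits both, just as pollination in CMS-S maize admits any pollen grain with an old or new fertility restorer. Many target genes and strong selection can make the second route appreciable. Such colonies truly lack the causal insertion, so extra reads cannot recover it.

1. Let e be the fraction of selected colonies that took the second route. Among n independent colonies, all carry the original with probability (1 − e)^n. For n = 16 and an illustrative e of 0.04, this is 0.52. Demanding unanimity would lose the answer about half the time.

2. The number of exceptions is binomial, so allowing k absences retains the answer with probability R(k) = Σ C(n,j) e^j (1 − e)^(n − j), summed from j = 0 to k. Take the smallest k giving more than about 0.95. Here R(1) is 0.87 and R(2) is 0.98, so keep insertions present in at least 14 colonies from the start.

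3. An unlinked insertion reaches half the spores. It passes with probability (1 + 16 + 120)/2^16, about 0.2%, so the allowance costs little.

4. Colonies descended from one new mutant share one event. Count absences within a known lineage once, and keep near misses even if another insertion scores perfectly.

5. The true e is unknown for this strain. Estimate it by PCR on more colonies and recalculate k.

6. Mate each confirmed noncarrier to a compatible temperature-sensitive strain bearing the original suppressor, having checked that both suppressors are recessive. A diploid that fails at 37 °C indicates different genes and leaves the candidate standing. Growth suggests allelism and counts against it.

7. Separate linked insertions using recombinants, then confirm the gene by deleting it afresh in the unsuppressed strain.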